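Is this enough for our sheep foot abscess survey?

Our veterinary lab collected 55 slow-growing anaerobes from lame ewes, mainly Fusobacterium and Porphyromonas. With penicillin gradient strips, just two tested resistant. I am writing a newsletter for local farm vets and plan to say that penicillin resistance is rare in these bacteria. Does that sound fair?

It is too early to say that. In fastidious anaerobes, strips can make penicillin look more active than it is, hiding perhaps half of the resistant isolates. That figure is uncertain and may not hold for your genera, so check directly. Have the 53 susceptible isolates retested by agar dilution at the same breakpoint, along with the other two, and quote that rate. Confirming only the resistant pair would reveal nothing about misses. Until then, tell the vets that the results are unconfirmed and resistance may be considerably more common.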